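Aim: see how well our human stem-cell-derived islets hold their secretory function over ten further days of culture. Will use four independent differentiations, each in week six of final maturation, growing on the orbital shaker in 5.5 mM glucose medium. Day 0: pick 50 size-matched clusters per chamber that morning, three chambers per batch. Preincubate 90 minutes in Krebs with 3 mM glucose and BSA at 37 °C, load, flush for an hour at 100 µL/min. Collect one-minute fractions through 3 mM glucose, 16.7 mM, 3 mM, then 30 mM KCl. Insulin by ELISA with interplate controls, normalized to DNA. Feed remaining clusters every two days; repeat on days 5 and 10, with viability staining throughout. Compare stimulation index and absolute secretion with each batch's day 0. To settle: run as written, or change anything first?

Because each batch is compared with its own day 0, the clusters need to reach the chamber in a comparable state on all three days. Picking and loading briefly cool and jostle them, but 90 minutes of warm preincubation and an hour of flushing should let them settle and clear leaked insulin. Size matching limits differences in oxygen supply, DNA normalization handles cell number, and viability staining should reveal dying cores. Continued maturation could raise secretion, but that would be a real result of further culture.

The feeding calendar is harder to dismiss. With feeds every two days, days 0 and 10 fall at one point in the cycle and day 5 falls at another. If you feed after picking on day 0, the day 5 clusters come from medium that is one day old, while the day 10 clusters come from medium that is two days old, or fresh if someone feeds first. The interval before day 0 is unspecified.

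That matters because 5.5 mM glucose is a modest supply and lies near the threshold for secretion. Depending on culture density, the cells could draw it down appreciably over two days, spending their last hours effectively fasting. Recent glucose exposure affects beta cell metabolism, insulin synthesis and granule priming, so both basal and stimulated release could shift. Your two and a half hours in low glucose will remove the immediate effects, but may not erase a day of adaptation. KCl would not fully resolve this, since weak glucose responses with preserved depolarization responses could reflect either fasting or true decline.

I would make one change before running: give a complete medium change at a fixed interval, say 24 hours, before every picking, including day 0. Feeding on days −1, 1, 3, 4, 6, 8 and 9 would do it. I am sure the current timing is mismatched, and moderately confident that it risks a false rise or dip in your time course.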